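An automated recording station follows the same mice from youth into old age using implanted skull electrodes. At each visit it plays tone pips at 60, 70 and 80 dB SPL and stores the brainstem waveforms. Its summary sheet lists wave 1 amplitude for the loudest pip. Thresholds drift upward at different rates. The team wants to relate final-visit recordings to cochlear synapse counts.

The summary uses only the loudest pip. Wave 1 sums synchronized fiber responses, so approximately A = kN + c, where N is local synapse count and c covers other contributions. Rearranging gives N = b0 + b1 × A.

Loud pips lessen outer hair cell influence but may inflate c by recruiting distant regions. That explanation is unproven, but for broad loss, 60 dB amplitude predicts better than 80 dB or growth slopes, rivaling the best envelope following response. Fit the equation using 60 dB, and verify against 80 in mice withheld from fitting.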